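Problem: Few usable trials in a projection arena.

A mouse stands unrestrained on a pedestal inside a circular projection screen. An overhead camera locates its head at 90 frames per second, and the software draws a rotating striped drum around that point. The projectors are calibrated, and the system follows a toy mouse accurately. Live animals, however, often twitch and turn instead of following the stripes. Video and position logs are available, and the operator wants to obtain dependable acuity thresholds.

Records like these can arise when mouse and display drive each other. Moving the drum's center enlarges the stripes on one side, much as an approaching object would. The mouse flinches, which moves the drum, which provokes another flinch. Accurate tracking does not prevent this, and a toy cannot reveal it. The remedy is to make the drum follow slowly.

1. Set the center to the mean of the latest N head positions, initially filling the buffer with the first valid position. Begin with about 0.7 seconds, or roughly 60 frames here.
2. Keep stripe rotation and the head angles used for scoring out of this filter. Do not substitute a dead zone or a One Euro filter, since both pass large, sudden movements.
3. Run live mice while logging head and center positions. Look for jerks that follow a drum shift and cause another. Increase N gradually until these bouts stop, then use that value for every group. This step matters most, because the loop rests on limited qualitative observation and the starting window is not a proven optimum.
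4. Estimate the worst fractional error in spatial frequency as head-to-center offset divided by screen distance. An offset of 9 mm at 300 mm costs about 3%, which disappears as the mouse settles. A pedestal about 5 cm across limits the offsets.
5. With stripes rotating at 12°/s, calculate the fraction of frames in which head velocity is within 9°/s of the stimulus. Subtract chance, found by scoring stationary-stripe trials against the same velocity trace.
6. Plot this score against spatial frequency, fit a logistic function to the falling side, and read acuity at half-maximum. Healthy C57BL/6 mice should peak around 0.2 cycles/degree and reach threshold around 0.4.

Look for agitation again whenever software, frame rate or latency changes.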